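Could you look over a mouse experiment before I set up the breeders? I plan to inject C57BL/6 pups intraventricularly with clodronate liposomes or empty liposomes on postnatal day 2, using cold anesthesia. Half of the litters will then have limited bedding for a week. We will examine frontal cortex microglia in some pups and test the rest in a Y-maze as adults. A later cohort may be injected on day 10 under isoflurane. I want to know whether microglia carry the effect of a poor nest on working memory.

The main change I would make is to add saline-injected and uninjected mice under both bedding conditions. In rats injected on day 2, empty liposomes lower the percentage of amoeboid microglia a day later. Nobody can assume the same for mice or limited bedding, but your design cannot reveal it, because every animal gets liposomes.

First, compare saline with empty liposomes 24 hours after injection at each age. Score unbranched cells as a percentage of all microglia, since average branching misses the change in rats. Saline-treated rats have a much higher percentage after day 2 injection than after day 10 injection, so look for that pattern as an assay check. A gap between saline and liposomes means that your vehicle is active, but leaves its behavioral importance open.

Second, cross both bedding conditions with no injection, saline, empty liposomes and clodronate. Size these eight groups to test interactions, allowing for litter and sex. If money is short, add saline first and limit your claim to injected mice.

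Third, calculate the stress effect within each treatment as the limited bedding score minus the normal bedding score. If the deficit is clearly larger with empty liposomes than with saline, move to liposome-free depletion. If both show a similar deficit, liposomes aren't required, and the uninjected mice will test the procedure. Should the effect in saline mice vary with injection age, try matching anesthesia across ages first.

Don't simply move everything to day 10. Clodronate at that age itself lowers spontaneous alternation in adult female rats.

Is all this sure to give you a clean experiment? No. Matching anesthesia has no proven benefit, and the added groups can locate a problem without removing it. Run the eight groups anyway, and blame the poor nest alone only if uninjected mice show the deficit.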